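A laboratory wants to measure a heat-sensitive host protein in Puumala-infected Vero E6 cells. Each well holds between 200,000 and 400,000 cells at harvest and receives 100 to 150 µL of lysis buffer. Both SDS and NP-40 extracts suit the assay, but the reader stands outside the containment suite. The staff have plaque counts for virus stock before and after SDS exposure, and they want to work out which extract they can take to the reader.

Start with what a tube contains. If a well holds N infectious units and a fraction f survives lysis, N × f remain. The stock counts estimate f for free particles. Applying that value to a well assumes that cells change nothing.

That assumption fails for hantaviruses. Unheated 1% SDS can cut free virus by several orders of magnitude yet leave monolayers infectious after 30 minutes, while milder 0.5% NP-40 can leave nothing detectable. Viscous lysate might shield virus, or cells might use up detergent, but the cause is unknown. Since neither stock counts nor harshness supplies f, the procedure follows from what must be observed.

1. Survival depends on the sample, so treat replicate infected wells under the hardest conditions, here 400,000 cells in 100 µL of complete buffer. Begin with 0.5% NP-40 for 30 minutes at room temperature.
2. Detergent harms the cells used to detect survivors, so dilute and ultrafilter at 100 kDa twice.
3. Cleanup can lose virus, so require growth from saline-treated infected wells processed identically.
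4. Filters can retain micelles, so also require growth from a little virus added to processed uninfected lysate.
5. N × f may be small, so culture the retained material on fresh cells for at least 7–9 days, preferably with further passages.
6. Infection causes little visible damage, so examine the supernatant by immunostained plaque assay.
7. The final titre reflects N × f multiplied by unknown recovery and growth factors. It cannot give the fraction killed, so score pass or fail and reject the buffer if any replicate is positive.

A negative places survival only below the assay's sensitivity. Existing support for NP-40 is also thin and may not extend to Puumala virus or this buffer. Extracts can go to the reader only after this local test passes and biosafety approval follows.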